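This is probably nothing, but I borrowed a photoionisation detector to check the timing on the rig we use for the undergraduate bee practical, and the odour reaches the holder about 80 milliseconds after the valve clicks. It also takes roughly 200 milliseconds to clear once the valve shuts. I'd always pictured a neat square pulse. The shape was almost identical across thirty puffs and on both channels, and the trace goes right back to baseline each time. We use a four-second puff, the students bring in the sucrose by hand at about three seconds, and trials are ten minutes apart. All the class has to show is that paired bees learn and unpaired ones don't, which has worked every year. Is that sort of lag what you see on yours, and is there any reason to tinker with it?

That lag is normal for a valve-driven olfactometer, and there is no reason to tinker. The odour takes a moment to travel down the tubing, and mixing and slight sticking to the walls round off the tail, so real pulses are never quite square.

Your bees get about 2.9 seconds of odour before the sucrose arrives, and the two still overlap as they should. The students' hand timing will vary by more than 80 milliseconds, and a 200 millisecond tail is irrelevant with ten minutes between trials. Repeatable puffs, matching channels and a full return to baseline are just what you would hope to see.

Before returning the detector, save a trace with a note of the odour, flow rate and holder distance, so you have a reference if you ever replace a valve or tubing. Then run the practical as usual.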